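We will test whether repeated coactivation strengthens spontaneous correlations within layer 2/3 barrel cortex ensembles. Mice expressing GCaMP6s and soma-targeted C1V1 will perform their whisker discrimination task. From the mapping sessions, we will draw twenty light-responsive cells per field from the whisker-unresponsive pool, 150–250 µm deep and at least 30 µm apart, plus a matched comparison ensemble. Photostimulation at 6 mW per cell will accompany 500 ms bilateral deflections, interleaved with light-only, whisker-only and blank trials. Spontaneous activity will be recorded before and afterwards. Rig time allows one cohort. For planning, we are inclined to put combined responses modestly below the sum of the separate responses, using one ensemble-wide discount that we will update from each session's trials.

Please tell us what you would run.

The deciding detail is that every target is chosen to respond to light but not to the whiskers. Is there any identifiable group within such an ensemble that needs its own prediction? Cells strongly excited by touch might, because that excitation could offset the inhibition a deflection recruits. Mapping has already excluded them. The remaining cells share a response class, depth range and stimulation power, so it is reasonable to plan on one average shortfall from the linear sum.

Calling that shortfall modest is provisional, and the interleaved trials will correct it from the first session onwards. For each ensemble, add the mean light-only and whisker-only responses and subtract the combined response, using blanks as the baseline. This takes no additional rig time.

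I would run the experiment as described, with twenty cells per ensemble and the shared discount updated each session. Compare the before-and-after change in spontaneous correlations with that in the matched ensemble, which accounts for general drift and arousal.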